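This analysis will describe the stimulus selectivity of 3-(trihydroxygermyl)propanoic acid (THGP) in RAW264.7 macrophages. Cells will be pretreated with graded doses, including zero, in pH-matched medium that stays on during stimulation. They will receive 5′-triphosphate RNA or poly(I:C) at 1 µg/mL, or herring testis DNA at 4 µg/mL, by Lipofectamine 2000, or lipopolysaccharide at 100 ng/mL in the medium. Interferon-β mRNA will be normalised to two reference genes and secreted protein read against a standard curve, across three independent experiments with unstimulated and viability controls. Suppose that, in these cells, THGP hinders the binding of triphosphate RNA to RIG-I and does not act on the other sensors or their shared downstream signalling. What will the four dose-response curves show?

The triphosphate RNA curve will fall with increasing THGP, for both interferon-β mRNA and secreted protein. The poly(I:C), DNA and lipopolysaccharide curves will stay essentially flat at their zero-dose levels.

Triphosphate RNA depends on RIG-I, so weaker binding means less interferon induction. Transfected long poly(I:C) is sensed mainly by MDA5, DNA by cGAS and STING, and lipopolysaccharide by TLR4, all of which are spared.

Because THGP is present during transfection, reduced delivery could in principle also lower the triphosphate RNA response. However, poly(I:C) and DNA enter with the same reagent, and poly(I:C) is an RNA given at the same dose, so impaired lipofection would pull those curves down too. A small, neutral or anionic compound in pH-matched medium is also unlikely to disrupt these lipid complexes. Two flat curves for transfected stimuli therefore make poor delivery an implausible explanation.

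Each curve will be expressed as a percentage of its own zero-THGP response. A decline confined to triphosphate RNA, with viability unchanged, will be read as selective inhibition of RIG-I-dependent sensing.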